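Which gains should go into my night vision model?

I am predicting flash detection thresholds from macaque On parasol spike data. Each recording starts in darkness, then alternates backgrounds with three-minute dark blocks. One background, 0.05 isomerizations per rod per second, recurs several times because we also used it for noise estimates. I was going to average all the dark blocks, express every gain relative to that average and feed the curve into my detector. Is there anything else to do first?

Yes, replace that average with the initial dark block alone. These cells suppress weak responses in darkness, and the suppression appears to ease after a background, even with negligible bleaching. Pooling later blocks can inflate your denominator, lowering relative gains and exaggerating predicted threshold elevations. The size and duration of this effect are poorly quantified, so three minutes may not reset it. Check whether backgrounds for earlier cells had already exposed the tissue, too.

Your recurring 0.05 blocks are the proper drift monitor, since weak responses are linear there. Using matched flashes, subtract each trial's baseline, divide by flash strength and compare the settled gains. Remove stretches with lasting shifts beyond trial-to-trial uncertainty. If these blocks agree while dark gain climbs, you are probably seeing light history at work.

For the model, fit G = Gmax/(1 + I/I0), where I is background and I0 halves gain, with Gmax free. Treat darkness separately and state its flash strength, because dark responses will not extrapolate linearly to threshold. Relative gains slightly above one on the dimmest backgrounds are expected, so keep them.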